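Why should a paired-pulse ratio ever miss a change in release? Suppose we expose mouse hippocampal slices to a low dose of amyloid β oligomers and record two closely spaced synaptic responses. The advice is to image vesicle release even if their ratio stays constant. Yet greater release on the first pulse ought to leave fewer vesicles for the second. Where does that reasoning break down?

Write each response as R = Npq, with N release sites, release probability p and response per vesicle q. Then:

R₂/R₁ = (p₂/p₁) × (q₂/q₁).

The ratio tracks release only while q₂/q₁ holds constant, and q depends on AMPA receptors, which can desensitize or saturate.

At mouse CA3-CA1 synapses, low oligomer doses can increase release without shifting the ratio. The cause is unsettled. One unreplicated explanation is that oligomers desensitize receptors at rest, raising q₂/q₁ as p₂/p₁ falls. It requires the disputed premise that the first pulse normally lowers q₂ through desensitization.

Inhibiting desensitization with 100 µM cyclothiazide in both groups can reveal a fall, but this is only supporting evidence, since the drug could also change release, inhibition or oligomer action. Its effect on control ratios differs between labs, so measure yours before and 10 minutes after addition, against time-matched solvent.

Imaging without cyclothiazide removes q altogether and works under any of these explanations. Therefore load FM1-43, unload at 10 Hz while imaging every 15 seconds, and read a shorter half-life than vehicle as increased release.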